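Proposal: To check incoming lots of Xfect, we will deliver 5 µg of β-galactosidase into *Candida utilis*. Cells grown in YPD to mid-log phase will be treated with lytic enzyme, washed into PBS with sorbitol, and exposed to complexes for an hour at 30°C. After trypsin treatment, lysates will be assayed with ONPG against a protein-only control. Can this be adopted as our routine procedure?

Review: The procedure contains a step whose cost is certain and whose benefit is assumed, namely taking away a layer that looks impassable. Steps like this survive because every successful run seems to vindicate them. Meanwhile, ordinary settings that matter more are inherited without question.

The layer here is the yeast wall, and the inherited settings are PBS and a mid-log harvest. You would probably obtain a signal and credit it to the digestion, while working with needlessly delicate cells. A batch that lysed in the washes could even lead you to reject a good lot of reagent.

With Xfect, spheroplasts have no demonstrated advantage. Intact *C. utilis* and *Saccharomyces cerevisiae* acquire about as much β-galactosidase activity, despite the tetramer's mass of roughly 465 kDa. The mechanism is unknown and a small difference remains possible, but that hardly justifies a digestion in every run. By contrast, changing buffer and growth phase raises activity in *C. utilis* to around two and a half times that of the standard PBS procedure.

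Please revise before adoption. Retain the dose, incubation, trypsin and control, and strike out the lytic enzyme and sorbitol. Specify harvest below an OD600 of 1, followed by washing and resuspension of the intact cells at about 4 × 10⁷ per mL in salt-free 10 mM MES, pH 6.0.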